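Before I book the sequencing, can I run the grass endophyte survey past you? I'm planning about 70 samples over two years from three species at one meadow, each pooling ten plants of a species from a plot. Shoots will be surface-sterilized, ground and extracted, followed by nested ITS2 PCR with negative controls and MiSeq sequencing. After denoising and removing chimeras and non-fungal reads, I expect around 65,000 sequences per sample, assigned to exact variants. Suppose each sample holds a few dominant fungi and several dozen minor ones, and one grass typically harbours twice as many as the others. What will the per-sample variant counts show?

The main thing to check is whether the dominant fungi leave enough reads for the minor ones. Suppose they take 90% of your 65,000 sequences. That leaves 6,500 for, say, 40 to 80 minor fungi, averaging roughly 80 to 160 reads each. Even at 99% dominance, the average is 8 to 16. A variant at 0.1% of the sample gets about 65 reads, and detection only becomes unreliable near 0.01%, where six or seven reads may not survive denoising. Much of the richer grass's community would have to sit below that level to hide a twofold difference. Host reads are already excluded from your figure, and roughly 23 samples per species is ample for this comparison, even if some rare fungi in the meadow are never collected.

Template could run out before reads do, because nested PCR cannot recover molecules that never entered the tube. As a rough estimate, 20 ng of extract containing 0.1% fungal DNA supplies about 500 fungal genomes, or tens of thousands of ITS copies. A fungus at 0.1% then starts with tens of copies, which is enough. Poorer extracts will lose some of the rarest members, but probably not most of the community.

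Exact variants also differ from species, since one fungus can contribute several ITS2 sequences. That raises counts somewhat, but would have to differ strongly between grasses to obscure your contrast.

I would expect several dozen variants per sample, perhaps exceeding a hundred in the richest, with rarefaction curves flattening well before 65,000 reads. The richer grass should show about twice as many as the others, possibly a little less through loss of its rarest members. These counts describe richness per ten-plant pool, and the design is adequate for that, so go ahead and book.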